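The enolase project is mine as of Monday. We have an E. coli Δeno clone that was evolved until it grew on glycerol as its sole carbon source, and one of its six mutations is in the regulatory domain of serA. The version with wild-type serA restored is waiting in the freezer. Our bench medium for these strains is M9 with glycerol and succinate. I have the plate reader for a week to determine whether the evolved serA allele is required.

It is tempting to use the bench medium, since both strains grow in it. But the revertant keeps five other mutations, and many different changes can relieve feedback inhibition of SerA. With glycerol present, a cell that acquires one could outgrow its neighbors in the preculture. I would wash those suppressors, put them in the plate, and mistake their growth for the revertant's.

The decision that counts is therefore to preculture on xylose plus succinate. Xylose feeds the same side of the enolase block by another route. I will use M9 with 40 mM succinate and 5 to 10 mM xylose, treating the xylose level as a starting guess.

The freezer stock contains glycerol, so I will streak it to single colonies on glycerol-free plates. Working stocks will also be grown without glycerol, with as few passages as possible. Eight verified colonies will each get their own preculture, because wells from a shared tube would inherit the same suppressors. The evolved parent gets the same medium.

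I will wash three times in carbon-free M9, spinning at 6,000 × g for three minutes, and inoculate M9 with 20 mM glycerol at OD600 0.01. Each culture also gets a succinate-supplemented well to show that it is alive. The run will last at least five days, and I will plot the curves singly so that averaging cannot hide an escape.

If a revertant grows, I will sequence all of serA, as the new change could be at another position. If serA is clean, I will retest isolates and sequence their genomes.

Steady parental growth with living but flat revertants supports a requirement. Irregular lags and rates point to suppressors, and uniform growth without new mutations points to a dispensable allele.

The case for xylose rests on one background, and why it helps is unsettled. A parallel set of bench-medium precultures will show whether it reduces escape in ours.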